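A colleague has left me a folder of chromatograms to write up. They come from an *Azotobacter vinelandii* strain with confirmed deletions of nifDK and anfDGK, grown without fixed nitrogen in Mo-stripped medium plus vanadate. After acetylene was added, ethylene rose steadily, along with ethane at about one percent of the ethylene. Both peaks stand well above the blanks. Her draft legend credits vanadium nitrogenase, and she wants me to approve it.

Could any other protein be making these gases? That question matters in Mo-starved, vanadate-fed cells that retain NifDK. They can give off ethylene and ethane even with both alternative enzymes deleted, perhaps because NifDK accepts FeV-co, so ethane by itself would not settle the assignment. But nifDK is deleted in her strain, and so is the iron-only enzyme. VnfDGK is the only candidate left. I will subtract the blanks, calculate the rates in the normal way and approve the legend as written.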